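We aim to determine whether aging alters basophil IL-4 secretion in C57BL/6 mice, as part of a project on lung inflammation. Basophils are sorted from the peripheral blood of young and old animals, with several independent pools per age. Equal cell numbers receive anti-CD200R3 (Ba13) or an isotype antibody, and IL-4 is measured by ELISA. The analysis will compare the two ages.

Ba13 can fail to activate basophils in unsorted lung digests, where anti-FcεRIα (MAR-1) is the better trigger. These cells come from blood, so that concern does not carry over, and Ba13 stays. Even the lung finding varies between laboratories, so the analyst should check the local response in the ordinary way, by confirming IL-4 above isotype in the young pools. We will then subtract each pool's isotype value from its stimulated value and compare ages by Welch's t-test, reporting the difference and its 95% confidence interval.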